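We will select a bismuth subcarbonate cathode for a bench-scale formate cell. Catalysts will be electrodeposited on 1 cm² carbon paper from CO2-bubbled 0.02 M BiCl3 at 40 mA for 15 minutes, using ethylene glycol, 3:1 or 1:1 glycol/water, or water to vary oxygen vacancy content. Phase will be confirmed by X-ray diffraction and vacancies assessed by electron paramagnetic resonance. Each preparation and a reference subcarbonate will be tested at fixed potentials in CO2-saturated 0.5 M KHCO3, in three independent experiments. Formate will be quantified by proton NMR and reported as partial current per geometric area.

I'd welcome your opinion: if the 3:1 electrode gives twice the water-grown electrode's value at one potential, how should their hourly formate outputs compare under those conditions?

The 3:1 electrode should produce twice as much formate per hour at that potential in that electrolyte.

Formate partial current is already a production rate expressed in electrical units. Each formate takes two electrons, so each milliampere corresponds to about 18.7 µmol per hour. Both electrodes have the same 1 cm² geometric area, so doubling the partial current density doubles the output. For illustration, 20 versus 10 mA/cm² would give about 0.37 versus 0.19 mmol per hour over the period measured. Any difference in selectivity is already included, because the partial current comes from formate measured by NMR.

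The deposition solvent could change roughness and catalyst loading along with vacancy content, so some of the advantage might come from having more active surface. That would matter for a claim that vacancies make each site more active, but it cannot change the output ratio, since formate made on extra surface counts equally. Partial current per geometric area is the appropriate measure for choosing your cathode, and it favours the 3:1 preparation twofold over the water-grown one.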